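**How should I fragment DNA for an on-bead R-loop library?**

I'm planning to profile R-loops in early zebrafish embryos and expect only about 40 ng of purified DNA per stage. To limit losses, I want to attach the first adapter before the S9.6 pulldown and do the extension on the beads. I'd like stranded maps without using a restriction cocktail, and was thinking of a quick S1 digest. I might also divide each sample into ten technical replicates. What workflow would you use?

**Best answer**

Change the enzyme to mung bean nuclease. A two-hour digest with it works on DNA from zebrafish early embryos, as well as muscle and sperm.

It is tempting to treat S1 as equivalent because both remove single strands. In the overnight Arabidopsis protocol, though, mung bean maps closely follow restriction-based maps, while S1 at equal units gives much worse agreement and less enrichment at known sites. How S1 behaves in a short, low-input protocol is unsettled, but scarce embryo DNA should go to the enzyme that is known to work.

1. Digest the purified DNA with mung bean nuclease (TaKaRa) at 5 U per 100 µl for two hours at 37 °C.
2. Recover it by phenol-chloroform extraction.
3. Sonicate to an average of about 250 bp.
4. Pretreat a matched sample with RNase H and carry it through the remaining steps. Its signal should be lost. Collect extra embryos for this so that the main sample stays whole.
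5. Attach the first adapter.
6. Capture the hybrids with S9.6.
7. Extend on the beads, finish the single-stranded DNA library, and sequence it.

Don't divide the material ten ways. About 37 ng of purified DNA, the equivalent of 10,000 zebrafish cells, gives nearly the map you would get with full input. Splitting 40 ng into ten leaves 4 ng each, or roughly 1,000 cell equivalents, where you should expect to miss about a third of the peaks. At 100 equivalents or fewer, you miss most of them.

Report your peaks as regions, because their ends could be shear points. A claim about junctions at single-base resolution would need a sonication-only library from the same DNA, counting only read-start pileups that require the nuclease.

For your comparison between stages, keep each 40 ng sample together and give it the two-hour mung bean digest.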